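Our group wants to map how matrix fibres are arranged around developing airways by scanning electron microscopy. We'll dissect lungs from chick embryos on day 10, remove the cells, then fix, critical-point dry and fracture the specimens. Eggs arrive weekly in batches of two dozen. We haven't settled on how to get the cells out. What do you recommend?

Your sequence includes an interval in which a delicate mesh has lost its packing and hasn't yet been fixed. Any mesh too weak to stand alone will slump during that interval, and later fixation merely makes the slump permanent.

Immature mouse pancreas collapses when decellularized, probably through such weakness. I can't say that chick lung will, but its matrix is also very young. If it does, the fibres will look too tightly packed and the airways too narrow, and you might report both as features of development.

Try reinforcing the lungs while their cells are still intact. What works in pancreas is a 5-minute crosslink at room temperature in fresh 5 mM EDC (a carbodiimide) in 0.1 M MES, pH 4.7, with no Tris or EDTA to compete. Do this ahead of any solvent, detergent or hypotonic soak. Then start with 30 minutes in acetone, 10 mM NaOH just until clear, and DNase I, agitating throughout and rinsing between steps.

Spend the first batch of eggs on validation. Vary the EDC exposure, include lungs given none, and compare sections with native lung before drying anything. Adopt the lightest treatment that keeps airways open and basement membranes continuous without retaining nuclei, cytoplasm or membrane proteins.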